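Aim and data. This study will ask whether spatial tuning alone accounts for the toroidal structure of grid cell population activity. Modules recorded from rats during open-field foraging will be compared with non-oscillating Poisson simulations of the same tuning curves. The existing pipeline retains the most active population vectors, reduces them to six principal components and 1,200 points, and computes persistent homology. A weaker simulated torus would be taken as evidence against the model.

Analysis. We will not judge the model on the most active vectors alone. Relative to random time points, they greatly strengthen the recorded torus and weaken the Poisson one. Our own suspicion is that high activity in recordings picks out oscillation peaks with more regular patterns, whereas in the model it picks out chance excess spikes.

One recording and its simulation will first be processed identically using the top 15,000 vectors and a few random sets of 15,000. H1 and H2 will be scored separately against an ideal torus, and both must match well.

We will add a model in which all rates are multiplied by one rectified sum of cosines, scaled to preserve mean rate. Such a model responds to selection like recordings and, on the most active vectors, matches them better.

If the ranking and verdict hold, we will retain one rule and note the check. If either changes beyond the spread across draws, our initial approach will be to analyse every dataset both ways, with about 20 draws and runs, and report both outcomes.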